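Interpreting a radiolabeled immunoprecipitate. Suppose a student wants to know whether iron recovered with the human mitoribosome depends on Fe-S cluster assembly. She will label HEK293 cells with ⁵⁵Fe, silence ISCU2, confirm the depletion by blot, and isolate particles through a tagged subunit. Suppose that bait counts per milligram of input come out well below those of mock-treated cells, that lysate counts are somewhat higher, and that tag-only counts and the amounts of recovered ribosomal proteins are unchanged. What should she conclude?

The standard reasoning is that iron held in a cluster should disappear when the cell can no longer build clusters. This reasoning can fail in mitoribosome pull-downs, because cells lacking a core assembly factor accumulate iron, and the resin counts may then hold steady or rise even though the clusters are real. Laboratories differ in whether they see this, which is why lysate and resin should both be counted with and without knockdown.

The student's measurements include that check, and her bait counts fall. Contaminating iron, whatever its route onto the resin, can only add counts. It could make a true decrease look smaller, but it could not create one. The higher lysate reading therefore does not threaten her interpretation. Unchanged tag-only counts exclude a shift in background, and unchanged protein recovery excludes simple loss of the complex.

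She has no need to deplete the cluster-ligating subunits to answer this question. She should subtract background, compare knockdown with mock as usual, and conclude that the particle carries iron that depends on Fe-S assembly.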